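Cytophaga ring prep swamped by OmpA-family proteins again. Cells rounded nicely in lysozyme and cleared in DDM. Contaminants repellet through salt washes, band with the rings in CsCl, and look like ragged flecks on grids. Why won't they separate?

Most likely the contaminants are still bound to peptidoglycan. Many OmpA-family proteins grip the wall, and cells round up long before it is fully digested. DDM then clears the membranes but leaves protein-coated wall fragments, which would explain the ragged flecks, salt resistance and banding with the rings.

Digest after lysis, when the wall is accessible. Resuspend the crude high-speed pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL fresh lysozyme. Incubate for 15 minutes at 37 °C, or longer and cooler if the rings are fragile. Pellet again at 140,000 × g for 40 minutes before CsCl, leaving the released proteins in the supernatant.

If the wall resists, try mutanolysin at 100 to 200 U/mL in low-salt buffer with DDM at pH 6.5 to 7, for 1 to 2 hours at 30 °C or overnight in the cold. Only then add a 10 to 40% sucrose rate gradient, which separates by size where CsCl cannot.

The other candidate is DDM-resistant outer membrane. To distinguish them, compare untreated, enzyme-treated and 1% Triton X-100 plus 5 mM EDTA aliquots, then pellet and run both fractions on a gel. Release of the OmpA bands only with enzyme points to wall, while release by Triton and EDTA points to membrane.

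If neither works, try a brief pH 10.5 to 11 wash, as used for flagellar basal bodies. Test a small portion and check by negative stain, since the rings may not survive. Keep the digest supernatant too, in case loosely attached ring subunits come off.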